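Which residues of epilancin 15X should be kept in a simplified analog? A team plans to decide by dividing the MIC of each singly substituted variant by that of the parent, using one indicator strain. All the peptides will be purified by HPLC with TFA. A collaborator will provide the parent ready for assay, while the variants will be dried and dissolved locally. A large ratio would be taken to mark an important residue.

Write each observed MIC as M × P, where M is the value after HCl exchange and P is the factor contributed by preparing the peptide otherwise. Then:

Observed ratio = (M of variant ÷ M of parent) × (P of variant ÷ P of parent).

Only the first term answers the structural question. For epilancin 15X that is just dried and dissolved, P is well above one, probably because trifluoroacetate remains. Assuming that the variants behave similarly, comparing them with an exchanged parent would make harmless substitutions look damaging. Leaving everything unexchanged does not guarantee cancellation, because the gain may vary between analogs.

The remedy is to bring every P to one. Dissolve each peptide, including the parent, in 2 mM HCl at about 3 mL per mg, freeze it in liquid nitrogen and lyophilize overnight. Give all of them the same number of rounds, with three as the minimum. Redissolve them in sterile water, verify their masses and measure their concentrations, since unequal losses would also distort the ratio.

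Assay them side by side, and choose the residues to keep from those ratios alone.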